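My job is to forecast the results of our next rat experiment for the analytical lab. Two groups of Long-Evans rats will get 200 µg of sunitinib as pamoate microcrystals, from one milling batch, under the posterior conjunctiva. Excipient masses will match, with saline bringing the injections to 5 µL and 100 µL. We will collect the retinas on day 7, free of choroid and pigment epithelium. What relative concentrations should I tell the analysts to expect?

Particle size would be the obvious source of a difference, but both groups draw on a single batch.

That leaves the same mass of slowly dissolving solid occupying either a small patch or a wide one. I am tempted to count the wide patch as a bigger entrance. However, when material can leave by competing paths, widening its contact may open the unwanted path even further.

For my rats, the wanted path runs through the sclera, and the other leads into conjunctival capillaries and lymphatics. If I forecast from scleral coverage alone, I will tell the analysts that the 100 µL samples are the easy ones. They could then fall below the calibrated range, leaving us with no usable ratio.

I can't derive the winner from first principles, but this formulation's known behaviour is that a small, concentrated depot gives several times more retinal drug than a large, dilute one. It probably survives clearance longer, although that hasn't been established, and reflux from the big bleb is another candidate.

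I will forecast that the 5 µL group will be about three to twenty times higher, marking the range as provisional because it rests on little evidence. It applies to day 7, and I won't extend it to the early peak. I will also have the needle output assayed at both volumes and any reflux logged. Above all, I will ask for a quantification limit suited to the 100 µL group, comfortably below a twentieth of the level anticipated with 5 µL.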